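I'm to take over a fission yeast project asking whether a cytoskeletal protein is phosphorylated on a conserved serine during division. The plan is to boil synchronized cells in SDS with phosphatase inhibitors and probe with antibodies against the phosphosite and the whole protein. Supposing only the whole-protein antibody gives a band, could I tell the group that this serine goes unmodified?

I couldn't yet. In budding yeast, Cdc34 phosphoserine 97 vanishes from blots of hot SDS extracts despite fluoride and EDTA, but appears after glass-bead lysis. It's only a hunch that my protein would do the same, but beads would be my first try. I'd share one culture between boiling and unheated bead lysis, then probe matched loads with both antibodies. A new band would need specificity controls, and two blanks would call for a phosphorylated standard, loaded directly and added before lysis. I'll grow enough for both extractions and compare them before reporting any negative.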